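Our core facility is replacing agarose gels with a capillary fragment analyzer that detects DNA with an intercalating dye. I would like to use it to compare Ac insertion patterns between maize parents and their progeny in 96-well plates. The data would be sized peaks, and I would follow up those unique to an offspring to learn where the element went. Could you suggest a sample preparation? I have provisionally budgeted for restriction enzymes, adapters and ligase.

You can drop those reagents. A two-round PCR gives true maize Ac junctions on gels, and your analyzer will be separating the same molecules. Ligation would only add handling to every well.

Order an outward Ac primer capable of annealing at 72°C, with a 19-base 5' tail. Order several walkers too, built from that tail followed by ten degenerate bases and a six-base palindrome.

Load each well with 30–40 ng DNA, Ac primer at 0.2 µM and one walker at 0.3–0.5 µM. Program about 20 linear cycles annealing at 72°C, followed by only one to three at 55–65°C to let the walker bind. Transfer to a second plate at a 20- to 30-fold dilution, with 0.4 µM tail primer. Cycle 23–29 times, annealing and extending at 70–72°C.

On your first plate, include wells with each primer alone and reamplify them too. A low, broad hump in those traces is acceptable. When sharp peaks appear only with the pair, clone some leftover product and sequence a few inserts. Once they show Ac continuing beyond the primer into flanking DNA, run the remaining plates.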